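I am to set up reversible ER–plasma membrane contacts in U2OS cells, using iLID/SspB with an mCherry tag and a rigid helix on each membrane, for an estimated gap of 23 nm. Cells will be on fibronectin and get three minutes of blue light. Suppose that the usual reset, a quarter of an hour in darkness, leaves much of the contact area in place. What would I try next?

I am counting on the relaxation of single molecules to separate two surfaces joined by many of them. How quickly such a joint opens can also depend on its footprint, and links with a long reach probably engage in greater numbers over more area. That explanation is unproven, but it points me to the helices.

My instinct would be to lengthen them, diluting the partners so that they rebind less. For these tethers, that is backwards. Across roughly 9 to 23 nm, longer rigid spacers produce larger contacts that appear sooner, fade later and leave more behind. I would be starting with the least reversible design in that range, and might discard a perfectly good photoswitch because of it.

So I would shorten the tether. At 0.15 nm per helical residue, removing about 53 residues in total gives roughly 15 nm, and I would also build the spacer-free version. I would compare all three at equal expression and light, following the plasma membrane partner without further blue exposure. Each recovery gets an exponential fit with a free plateau, and a longer recording, since fifteen minutes cannot establish that anything is permanent. Narrow gaps largely exclude STIM1 and Kv2.1, so I would keep the shortest tether that admits the proteins we need, and verify its return to baseline before stimulating again.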